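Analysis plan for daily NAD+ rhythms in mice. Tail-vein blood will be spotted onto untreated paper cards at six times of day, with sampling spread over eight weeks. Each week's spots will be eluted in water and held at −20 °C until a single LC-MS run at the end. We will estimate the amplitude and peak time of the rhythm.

Freezing the eluates directly is the natural choice, but human spot eluates stored this way read about 1.5 to nearly 3 times higher after two months. Surviving enzymes may make NAD+, or stored internal standard may be lost. Any similar drift in mice could distort the rhythm, and adding solvent afterwards does not reverse the human rise. We will therefore pilot a few mice, comparing immediate readings with portions frozen for eight weeks, with and without two volumes of acetonitrile added first. We will adopt acetonitrile if its portions stay within 85–115%.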